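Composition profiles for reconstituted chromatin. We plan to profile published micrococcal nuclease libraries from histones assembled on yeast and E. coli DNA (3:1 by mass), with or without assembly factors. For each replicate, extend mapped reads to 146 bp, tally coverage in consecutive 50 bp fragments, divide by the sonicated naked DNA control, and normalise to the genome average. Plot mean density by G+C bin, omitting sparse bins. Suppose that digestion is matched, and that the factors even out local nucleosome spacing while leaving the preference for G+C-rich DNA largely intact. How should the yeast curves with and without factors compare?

The two yeast curves should nearly coincide, both rising from below the genome average in A+T-rich bins to above it in G+C-rich bins. The curve with factors may be slightly shallower.

Evening out the spacing moves nucleosomes locally, but each point on the plot averages many fragments from across the genome. Those shifts largely cancel, leaving the compositional preference that both assemblies share. Matched digestion makes the nuclease's preference for A+T-rich DNA similar in both, and normalisation removes differences in overall yield.

Could the choice of 50 bp fragments shape the result? It would hide the relationship if the fragments were long enough to average away the variation in composition that nucleosomes respond to. At about a third of a nucleosome footprint, they sample it well, and extending reads to 146 bp has already smoothed coverage over a longer distance. Another width could change the steepness somewhat, but would do so for both curves. Expect two similar rising profiles, even though the underlying arrays differ in regularity.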